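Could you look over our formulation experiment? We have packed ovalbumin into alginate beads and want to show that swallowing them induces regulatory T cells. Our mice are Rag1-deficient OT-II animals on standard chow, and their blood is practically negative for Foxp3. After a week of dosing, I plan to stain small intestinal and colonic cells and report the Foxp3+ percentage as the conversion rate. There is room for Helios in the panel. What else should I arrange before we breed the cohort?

First measure Foxp3 in the intestines of mice that have received nothing. Negative blood cannot tell you the starting value there.

In another ovalbumin-specific line, Rag-deficient DO11.10, unexposed mice can have a higher Foxp3+ fraction of gut CD4+ cells than wild type, although the thymus has essentially none and the spleen very few. Wild-type lamina propria runs at roughly 10–30%, so a background like that could account for your whole apparent effect. Food or microbial antigens probably cross-react with the receptor where TGF-β and retinoic acid favor conversion. The evidence is narrow, other labs' findings are mixed, and OT-II may have no such population. Here is how to find out.

1. Sample thymus, spleen, mesenteric nodes, small intestinal epithelium and both small and large intestinal lamina propria from untreated transgenic and wild-type mice.
2. Raise litters on chow or purified casein diet, beginning before weaning. Expect purified food to reduce any background but leave some. Give empty beads to controls eating the same diet as the dosed mice.
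3. Add counting beads when you acquire samples, because a large percentage of a sparse population may be few cells.
4. If untreated guts contain Tregs, check for the transgenic receptor, absence from thymus and a decline on purified diet before blaming the stain.
5. Keep Helios descriptive. Background cells can match thymic Tregs in Helios, Neuropilin-1 and Treg-specific demethylation. Frequent CD101 expression is only a supporting clue, so rely on the thymus itself.
6. Demonstrate conversion by transferring sorted naive Foxp3-negative cells into congenically marked hosts before dosing. Alternatively, use a Foxp3-driven diphtheria toxin receptor to remove existing Tregs, and verify their loss in the gut. Otherwise, an increase could be expansion.
7. Finish with an ovalbumin challenge, such as a skin inflammation test, since Tregs can be present without giving protection.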